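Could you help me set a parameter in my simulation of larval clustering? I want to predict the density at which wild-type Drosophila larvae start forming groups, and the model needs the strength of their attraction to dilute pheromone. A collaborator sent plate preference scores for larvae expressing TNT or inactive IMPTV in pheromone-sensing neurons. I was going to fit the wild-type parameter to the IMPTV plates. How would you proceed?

First get scores from larvae expressing neither toxin. IMPTV can weaken attraction partway toward the silenced level, so your model could demand too much crowding before groups form.

Ask your collaborator to run larvae carrying UAS-TNT and the driver's empty landing site beside both existing genotypes, matching background and dose. Fit your parameter to that new group's mean of (pheromone time − control time)/total time.

The IMPTV shortfall varies and is sometimes absent, so you cannot rescale the old scores. Until the new plates arrive, flag your predicted density as possibly too high.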